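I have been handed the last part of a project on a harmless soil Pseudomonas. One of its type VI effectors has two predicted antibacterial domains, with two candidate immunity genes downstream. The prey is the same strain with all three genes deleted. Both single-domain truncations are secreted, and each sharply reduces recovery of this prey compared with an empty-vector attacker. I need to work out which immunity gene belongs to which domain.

Will this prey do? A delivered, functional domain can spare its own species even without immunity, hiding both itself and its partner. That would call for a susceptible second species and an attacker stripped of its other antibacterial effectors. But both of my truncations already kill kin, so I can measure protection against each.

I will give the existing prey an empty vector, either candidate, or both, then compare log counts after competition. Whichever gene alone rescues prey from a truncation is its partner. With both pairs resolved, I need no second species.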